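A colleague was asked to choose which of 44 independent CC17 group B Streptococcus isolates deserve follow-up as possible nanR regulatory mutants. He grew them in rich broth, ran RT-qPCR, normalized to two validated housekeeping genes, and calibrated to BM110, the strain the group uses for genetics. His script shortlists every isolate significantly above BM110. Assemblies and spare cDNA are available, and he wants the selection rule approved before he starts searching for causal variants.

This rule is likely to shortlist ordinary isolates, because the calibrator is the unusual strain. About 91% of CC17 isolates have the restriction-modification system SagCOH1II, whose methylation upstream of nanR increases transcription. BM110 has no such system and expresses nanR at the level of a deletion mutant. The same absence removes a barrier to incoming DNA, which explains its convenience for genetics. A shared core genome does not guarantee shared methylation.

Rebuild the shortlist as follows.

1. Compare the restriction-modification genes of BM110 with those in the assemblies, counting only intact coding sequences.
2. Verify each assignment by digesting genomic DNA with an enzyme that SagCOH1II methylation blocks. Active carriers should resist digestion, and noncarriers should be cut.
3. Check that each isolate retains the recognition motif just upstream of nanR. Methylation-aware sequencing can settle doubts about its modification.
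4. Calculate the expected carrier count as n × p. Here, 44 × 0.91 gives about 40 isolates that could exceed BM110 without any regulatory mutation.
5. Measure the gap with cDNA dilution series from a confirmed carrier and BM110. At full efficiency, an F-fold increase brings Cq forward by log2(F) cycles. Repeat any samples that fell outside the linear range.
6. Include both controls in each further run, and group normalized expression by carrier status, counting each isolate once.
7. Shortlist isolates that depart reproducibly from their own group.

The last step changes the decision most. A carrier above BM110 is expected, whereas a carrier far from other carriers, or a noncarrier well above BM110, needs another explanation.

The causal evidence comes from one genetic background, with little from naturally negative CC17 isolates, so confirm that your noncarriers cluster with BM110. Do not extend this adjustment to other genes without testing them, since most methylated sites have no detectable effect on transcription.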